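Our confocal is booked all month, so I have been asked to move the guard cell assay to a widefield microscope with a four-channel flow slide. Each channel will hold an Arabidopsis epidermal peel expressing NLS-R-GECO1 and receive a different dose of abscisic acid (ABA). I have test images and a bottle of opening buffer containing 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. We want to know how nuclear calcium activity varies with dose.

I could fill every reservoir from that bottle, but its 20 µM CaCl₂ can set guard cell nuclei fluctuating despite the high potassium. Changing microscopes won't alter that, and even an ineffective dose could look active.

I'll use the bottle for the three-hour opening in light, then feed all channels the same recipe without CaCl₂. No chelator is needed. Imaging every ten seconds, I'll collect five minutes of baseline and 45 minutes with ABA, still without added calcium. Five final minutes in 100 mM CaCl₂ will show whether silent nuclei can report a signal. For each dose, I'll integrate (F − F₀)/F₀ over time, taking the baseline mean as F₀.

Peels should stay in opening buffer until their slide is due, because a long wait without calcium might blunt responses. Support for this approach is limited to one laboratory and sensor, so my first slide will compare both buffers for the whole duration, each with vehicle or ABA. Without calcium, I need flat vehicle traces and a clear wild-type ABA response.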